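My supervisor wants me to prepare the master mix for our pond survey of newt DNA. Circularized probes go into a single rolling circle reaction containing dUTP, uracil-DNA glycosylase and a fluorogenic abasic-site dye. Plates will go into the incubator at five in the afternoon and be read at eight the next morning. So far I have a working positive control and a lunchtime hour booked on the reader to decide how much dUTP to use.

That booking has to change. An hour would probably steer me toward 50–100% dUTP, which stays ahead for only around 100 minutes. Our plates incubate for 15 hours, by which time less than about 2% is likely to give more light. I could overshoot 25-fold or more.

I will reserve the reader overnight and run the positive control with dUTP making up 0, 0.5, 1, 2, 10 and 100% of a fixed 1 mM pool of dUTP plus dTTP. My provisional choice is 1%. With 50 µM dye and that pool used up, anything beyond 5% would create more sites than I could label.

In the morning I will subtract the zero-dUTP curve, compare the 15-hour values and note which curves are still rising. A win for 0.5% means testing lower still. The leader and the adjacent fractions then get a replicate night before I make the batch.

I cannot assume that every probe behaves alike, so those curves will have the last word. A new probe, enzyme, dye or nucleotide level will mean checking again.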